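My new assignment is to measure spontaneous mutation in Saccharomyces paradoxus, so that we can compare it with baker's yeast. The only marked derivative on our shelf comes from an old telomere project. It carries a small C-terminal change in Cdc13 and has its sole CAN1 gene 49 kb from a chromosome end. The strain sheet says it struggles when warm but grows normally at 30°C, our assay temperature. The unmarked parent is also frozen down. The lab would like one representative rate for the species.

This strain could make a capping defect look like a species difference. In S. cerevisiae, a capping mutant can grow normally while some of its cells strip one strand back more than 70 kb. The remaining strand mutates so readily that rates rise roughly fourfold around 50 kb and return to baseline only near 90 kb. That picture comes from one allele on one arm, and I do not know that it transfers to S. paradoxus.

The species rate must therefore come from the parent with normal CDC13. To learn whether the shelf strain is affected, I will do the following.

1. I will tag Ddc1 and compare foci in both backgrounds at 23°C and 30°C.
2. I will build matched strains with a single CAN1 at about 30, 49, 75 and 120 kb, noting any inverted repeats that could fold back and rearrange when exposed.
3. For sites distal to the last essential gene, I will link ADE2 to the reporter in an ade2 background. Red resistant colonies on low adenine will count as arm losses and white ones as mutations.
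4. I will keep the strains at 23°C, grow a minimum of twelve cultures apiece at 30°C, and select on canavanine at 23°C. Differences of twofold or less call for more.
5. I will solve μ = f/ln(Nμ) numerically, where μ is the rate, f the mutant frequency and N the final number of cells, and compare medians using 95% confidence intervals.
6. If there is an excess, I will test whether it needs REV3. I will also give strains with two linked reporters about 45 J/m² of ultraviolet light. Double mutants specific to the cdc13 strain, altered at pyrimidines of the unresected strand, would confirm exposure.

An excess that declines inward would tell me how far resection extends in survivors, though the usual tract length would remain unknown.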